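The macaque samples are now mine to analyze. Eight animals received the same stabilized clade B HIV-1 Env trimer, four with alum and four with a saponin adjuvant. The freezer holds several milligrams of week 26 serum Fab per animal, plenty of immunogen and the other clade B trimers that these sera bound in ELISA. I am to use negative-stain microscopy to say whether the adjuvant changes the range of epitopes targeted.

A question about range depends on the blanks, and the immunogen alone can leave false ones, especially at conserved gp41 sites. So all eight animals need mapping on a second trimer too. It may uncover minor antibodies by losing strain-specific binders, though that mechanism is unproven.

I will choose a stable, native-like trimer from the ELISA set that they never received, with gp41 sites conserved and perhaps 85% amino acid similarity. Each probe gets its own tube, containing 15 µg trimer and 0.5–1 mg Fab, left overnight before size exclusion. Particle counts should be similar throughout.

I will log epitopes and disassembly per probe, then pool each macaque's sites as its minimum repertoire. The immunogen remains necessary for apex and other gp120 responses. I will compare adjuvants per probe and pooled, since a difference that disappears may only reflect detectability.

The evidence for this is slim, so I will repeat matched complexes to check sampling and test decisive blanks by competition. Those that remain become "not detected with these probes."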